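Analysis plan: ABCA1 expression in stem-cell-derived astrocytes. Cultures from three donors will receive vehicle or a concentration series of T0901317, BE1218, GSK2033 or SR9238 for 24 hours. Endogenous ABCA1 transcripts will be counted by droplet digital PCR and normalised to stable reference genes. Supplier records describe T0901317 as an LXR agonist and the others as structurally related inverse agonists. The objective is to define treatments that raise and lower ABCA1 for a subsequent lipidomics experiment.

The usual first analysis would compare the agonist with the three pooled "inverse agonists". We will not pool on that basis, because related ligands with the same label can move a promoter in opposite directions. BE1218 partially activates an astrocytoma ABCA1 reporter that GSK2033 and SR9238 suppress. Averaging such compounds could make two real effects look like none, whether the instrument counts photons or transcripts. The BE1218 assignment has limited support and contradicts earlier reports, so we will classify every ligand afresh.

Scaling. Within each donor, we will calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle) from normalised counts. Negative values will be retained. Cultures will use the medium intended for lipidomics, and initial concentrations will not exceed 1 µM.

Classification. Plateaus near 100 will define full agonists, lower positive plateaus will define partial agonists, and values below zero will define suppressors. Group membership will follow the response at the lipidomics working concentration, even where it contradicts the supplier. Compounds indistinguishable from vehicle will stay unassigned, and differences within replicate error will not be ranked.

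Supporting evidence. We will measure recruitment of the coactivator SRC1 to each isoform by TR-FRET, giving more weight to LXRβ because its potency better tracks cellular ABCA1 potency. Efficacy will come from transcripts, as full recruitment need not produce full induction. Non-recruiters will be challenged with 3 µM 24-hydroxycholesterol to detect antagonism. Corepressor displacement will not determine direction, since the suppressor SR9238 also causes it.

Checks and interpretation. Concentrations that reduce viability will be excluded, and groups will then be fixed before lipidomics begins. Suppression will not be reported as proof of inverse agonism, because antagonism of endogenous sterols could explain it. Attribution to LXR will remain qualified, as T0901317 activates PXR and GSK2033 reportedly activates PXR, FXR and RXR.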